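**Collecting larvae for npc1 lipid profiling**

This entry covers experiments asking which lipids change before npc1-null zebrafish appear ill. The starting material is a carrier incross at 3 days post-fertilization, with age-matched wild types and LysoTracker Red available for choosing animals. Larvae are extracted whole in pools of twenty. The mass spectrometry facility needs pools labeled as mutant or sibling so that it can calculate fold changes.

Pools assembled straight after staining can understate lipid differences. Mutants are then only marginally brighter, so siblings slip in, and extraction makes the mistake permanent.

1. Stain the clutch and wild types with 1 µM LysoTracker Red for one hour in darkness. The wild types will show when normal fish have cleared it.
2. Rinse three times to remove free dye.
3. **Hold the larvae for two hours in dye-free egg water, dark at 28.5°C.** This step matters most, because siblings lose the stain while mutants retain it. Stagger large batches to keep this interval equal.
4. Inspect wild types under 0.16 mg/ml tricaine. Bright olfactory placodes mean clearance is incomplete, so renew the water and wait.
5. Assign incross larvae with persistently bright placodes to mutant pools. Inheritance predicts about one in four, so a large excess warns of contamination.
6. Label dim larvae as siblings, since the stain is not known to distinguish carriers from wild types.
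7. Genotype spare individuals from both groups before extracting, because the sort's error rates are poorly established.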